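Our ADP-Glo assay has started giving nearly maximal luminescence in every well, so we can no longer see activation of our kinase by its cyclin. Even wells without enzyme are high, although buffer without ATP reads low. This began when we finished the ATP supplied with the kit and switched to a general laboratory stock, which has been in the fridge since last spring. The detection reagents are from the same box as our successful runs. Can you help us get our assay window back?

The replacement ATP is almost certainly the problem. ATP slowly hydrolyses in solution, and ordinary grades can contain appreciable ADP even when new. ADP-Glo removes the remaining ATP and then converts ADP into light, so contaminating ADP looks exactly like kinase product. Your low reading without ATP argues against contaminated buffer or detection reagents.

Order more of Promega's Ultra Pure ATP, the grade supplied with the kit, and return to the concentration used in your successful runs. Store it in single-use aliquots at −20 °C or below, and remake any substrate mixes or standards containing the old stock. If you need to run sooner, borrow kit ATP or test a fresh, high-purity solution at neutral pH, although its background may be higher.

Before using more kinase, run a small plate without enzyme, comparing buffer, old ATP and new ATP at the same concentration. Use the usual 1:1:2 volumes of reaction, ADP-Glo Reagent and Kinase Detection Reagent, allowing 40 minutes for depletion and 30 to 60 minutes for detection at room temperature. High signal from only the old stock settles it.

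Also check the dilution, because the kit ATP is 10 mM and laboratory stocks are often 100 mM. Using the same volume would give ten times more ATP and could exceed the standard assay's 1 mM limit. If the new ATP also reads high at the correct concentration, suspect incomplete depletion. Confirm that the reaction contains magnesium, typically 5 to 10 mM, and try a fresh aliquot of ADP-Glo Reagent.

Once the blank is low, run standards representing 0, 1, 5, 10 and 20% conversion at constant total nucleotide. Then titrate the kinase with and without cyclin, aiming for about 5 to 10% conversion in the activated wells, and include cyclin alone to catch contaminating ATPase activity. Subtract the blank without enzyme before calculating fold activation. Subtraction will not rescue the old stock, since its background swamps the signal you need.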